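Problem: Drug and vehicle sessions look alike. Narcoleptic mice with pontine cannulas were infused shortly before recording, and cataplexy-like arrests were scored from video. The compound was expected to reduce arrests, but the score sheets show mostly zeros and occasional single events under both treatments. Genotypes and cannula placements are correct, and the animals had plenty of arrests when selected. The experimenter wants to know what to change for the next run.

The usual first move is to raise the dose, but no dose can show suppression when controls have almost no events. Pontine cannulation with a recent vehicle infusion can itself leave only about a twentieth of the original arrests. Treat the run as uninformative about suppression. Normal counts after intraperitoneal saline offer no reassurance, because that route largely spares arrests.

To locate the loss, record pilot animals before implantation, after recovery with no infusion, and after vehicle. This check matters because the effect is sparsely documented, and stress is only a suspected cause.

Next, try to restore control counts through longer recovery, handling habituation, remote infusion or palatable food. None is established, and a running wheel should not be relied on.

Repeat only when the numbers are feasible. Detecting a halving in a crossover, with 80% power at two-sided 5%, takes at least 49/m mice, where m is the vehicle count per mouse summed over sessions. Half an arrest therefore means roughly a hundred mice, while four means thirteen.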